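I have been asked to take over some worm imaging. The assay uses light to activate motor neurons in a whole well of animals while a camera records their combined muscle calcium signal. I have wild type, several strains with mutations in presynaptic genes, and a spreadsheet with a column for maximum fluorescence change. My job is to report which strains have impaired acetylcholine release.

Comparing maxima would be easiest, but I could pass a severe loading or priming mutant as normal, probably because its muscle has become more excitable. What should give it away is earlier fatigue.

I therefore need about two minutes of continuous stimulation. After removing the blue-light offset, I will divide each ΔF trace by its own peak and average a late stretch, starting with 90–120 seconds. Strains that consistently fall below wild type are fatiguing. Since this summary score is unproven, I will fix the window using pilot controls and check it on fresh ones.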